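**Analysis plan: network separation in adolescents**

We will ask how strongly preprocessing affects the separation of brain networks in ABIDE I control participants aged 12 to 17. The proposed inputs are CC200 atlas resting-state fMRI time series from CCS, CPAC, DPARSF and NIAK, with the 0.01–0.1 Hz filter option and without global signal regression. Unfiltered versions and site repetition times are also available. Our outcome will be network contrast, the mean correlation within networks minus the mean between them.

The proposed inputs would confound pipeline with filtering. NIAK's "filtered" series in this part of ABIDE I duplicate its unfiltered series and lack band-passing, whereas the other three are filtered.

We will document this in a few participants by calculating each pipeline's maximum absolute difference between variants, where zero indicates duplication. Spectra based on site repetition times will show which files fall sharply above 0.1 Hz. After confirming the fault across participants, we will use unfiltered CC200 series from all four pipelines, reporting the gaps before and after the switch.

A co-investigator asks, "Are we sure that will bring NIAK into line?"

No. It removes the confound, but the gap stays. Filtering raises contrast only slightly in these data. With everything unfiltered, NIAK remains near zero, against roughly 0.05–0.25 for the others depending on atlas, and the reason is unresolved. We will report the unfiltered comparison as primary, check region ordering and alignment, and then vary nuisance regression, high-motion frame removal, slice timing, intensity normalization and registration one at a time.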